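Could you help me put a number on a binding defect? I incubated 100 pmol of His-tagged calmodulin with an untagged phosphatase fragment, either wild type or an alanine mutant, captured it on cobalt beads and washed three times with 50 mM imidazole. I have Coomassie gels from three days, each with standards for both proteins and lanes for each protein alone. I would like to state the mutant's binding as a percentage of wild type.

Your bands show what survived the washes. Imidazole can strip tagged calmodulin, and a bound partner may help it stay, so dividing by the calmodulin band could erase part of wild type's advantage.

Convert the bands to pmol and subtract each fragment's beads-only background. With calmodulin input fixed and doses matched, report 100 × corrected mutant / corrected wild type. Plot recovered calmodulin separately, including its solo lane. Use it as a denominator only if, across your three days, it matches that lane apart from random scatter.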